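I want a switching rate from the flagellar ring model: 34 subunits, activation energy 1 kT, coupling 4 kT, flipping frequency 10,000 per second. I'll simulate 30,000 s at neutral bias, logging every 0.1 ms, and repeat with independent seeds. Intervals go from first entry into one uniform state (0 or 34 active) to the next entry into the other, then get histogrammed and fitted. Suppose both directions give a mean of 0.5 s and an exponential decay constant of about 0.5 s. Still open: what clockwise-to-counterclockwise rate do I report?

The obvious reading is that the rate is the reciprocal of the mean clockwise interval, 1/0.5 s, or 2 per second. The fitted decay constant gives the same value, as expected for a process with one rate-limiting step, and the two directions agree, as they should at neutral bias.

The interval definition could undo this if crossing between the uniform states took up much of each interval, because the measured time includes both waiting and crossing. Once a domain forms, its boundaries wander around 34 subunits at roughly 10,000 steps per second, so a successful crossing should take, very roughly, tens of milliseconds. That is short beside 0.5 s. A long crossing would also deplete the short intervals and push the mean well above the tail's decay constant, which has not happened.

Logging could matter if visits to the uniform states were routinely missed. With 4 kT coupling, however, flipping a subunit against both neighbours is strongly disfavoured, so the ring stays uniform for many 0.1 ms samples. Failed excursions are correctly left inside the interval.

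Each run supplies about 30,000 intervals per direction, giving a statistical error of roughly 0.6%, which the independent seeds will check.

The simple reading holds. I will report a clockwise-to-counterclockwise rate of about 2 per second, defined per unit time spent clockwise, with the same rate in reverse.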